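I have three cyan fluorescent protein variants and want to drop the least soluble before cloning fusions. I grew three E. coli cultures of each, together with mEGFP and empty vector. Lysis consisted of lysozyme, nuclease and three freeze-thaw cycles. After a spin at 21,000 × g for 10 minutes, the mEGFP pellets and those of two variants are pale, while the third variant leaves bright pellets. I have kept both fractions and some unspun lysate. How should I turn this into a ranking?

You can read these fractions in the usual way. Supernatants can be misleading after sonication, which may break fluorescent aggregates into particles too small to pellet. That is the reason for repeating some solubility screens with a mild detergent. Your cells were opened by enzyme and freezing, so they never met that step, and the pale mEGFP pellets suggest that lysis worked well.

1. Resuspend each pellet in your lysis buffer to the same volume as its supernatant. Mix it evenly by pipetting just before sampling.
2. Read the supernatant, pellet suspension and unspun lysate with settings suited to each protein, keeping them fixed across its fractions. Dilute until a twofold dilution halves the signal above background.
3. Subtract the matching empty-vector reading and correct for dilution. Call the supernatant value S and the pellet value P.
4. Calculate S/(S + P) for every culture. This fraction lets you compare variants that differ in brightness or expression.
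5. Confirm that S + P is close to the value for the same volume of unspun lysate, and that mEGFP is mostly in the supernatant.
6. Average the three cultures for each variant. Call any difference smaller than the variation between cultures a tie.
7. Run equal volumes of both fractions on SDS-PAGE to catch misfolded protein that does not fluoresce.

If the numbers and gel agree with what you see, drop the third variant. The other two still need size-exclusion chromatography and tests in the intended cells, because staying in a supernatant does not establish that a protein is monomeric.

Should you ever switch to a sonicator, first lyse a few split cultures both ways and compare the fractions. The evidence for its bias is informal and varies between labs, so it is worth checking on your own proteins. For now, the samples you have are sufficient.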